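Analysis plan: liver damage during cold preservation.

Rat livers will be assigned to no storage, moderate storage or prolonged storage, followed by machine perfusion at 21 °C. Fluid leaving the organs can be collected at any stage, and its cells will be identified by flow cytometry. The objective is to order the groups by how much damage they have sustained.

The primary sample will be the perfusate accumulated over three hours of recirculation. We will divert the first 100 ml, recirculate about 400 ml, and collect it, well mixed, before any fresh flush. Groups will be ranked by 100 × intact hepatocytes / all nucleated cells, with higher values indicating worse injury.

The first effluent will not determine rank. Severely injured livers yield intact hepatocytes late, so they can initially look healthier than moderately injured ones. Because supporting evidence is limited, we will check that the share rises with aspartate aminotransferase.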